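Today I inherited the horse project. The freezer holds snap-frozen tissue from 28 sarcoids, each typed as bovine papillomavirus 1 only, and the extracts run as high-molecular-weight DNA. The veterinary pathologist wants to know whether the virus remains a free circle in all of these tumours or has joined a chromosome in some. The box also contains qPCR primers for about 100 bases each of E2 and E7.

What would make E2/E7 fall? Only a break or deletion hitting those 100 bases, out of nearly 8,000. A circle opened in L2 would read as normal, and I would believe it because I expect episomes in sarcoids.

So I need amplicons that span the possible breaks. I'll cover E1 through L1, late genes included, with about five probe assays of 1–2 kb and minimal gaps. My E6/E7 reference must be similarly long, or shearing will resemble integration. Each assay gets its own well, standard curve and lengthened extension.

I'll divide every tile by the reference and keep the smallest ratio, since one break may lower only one tile. Above 0.9 is presumed episomal, 0.1–0.9 mixed and below 0.1 integrated. I am borrowing those boundaries from HPV, so I must test them on replicate intact controls.

I also need copies per cell, because abundant episomes would hide a rare integrant. Complete tandem copies could escape me too. Since a deleted circle also lowers a tile, I'll seek host junctions by sequencing before claiming integration.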